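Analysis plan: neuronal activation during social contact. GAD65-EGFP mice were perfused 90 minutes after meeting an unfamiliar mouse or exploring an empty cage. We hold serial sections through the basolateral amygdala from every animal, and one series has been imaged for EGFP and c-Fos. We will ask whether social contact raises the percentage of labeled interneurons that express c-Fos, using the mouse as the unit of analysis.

Fluorescence alone will not define an interneuron. Unlike in cortex, perhaps a third of this line's labeled cells in the basolateral amygdala are principal neurons, whose activation could be mistaken for recruitment of inhibition.

Because that proportion is uncertain, we will stain further series for c-Fos, CaMKII and interneuron markers, and calculate each animal's CaMKII-positive fraction of green cells. Slc17a7 and Gad1 hybridization will provide a cross-check. The primary outcome will include only marker-confirmed interneurons. Principal and unassigned cells will be tabulated separately, and a sensitivity analysis will add the unassigned cells.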